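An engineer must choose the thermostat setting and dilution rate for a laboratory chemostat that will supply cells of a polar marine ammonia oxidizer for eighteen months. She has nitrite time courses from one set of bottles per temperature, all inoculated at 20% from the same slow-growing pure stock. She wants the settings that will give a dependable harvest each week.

During exponential growth, nitrite rises approximately as exp(µt), so ln(nitrite) has slope µ. Avoiding washout requires the attainable µ to exceed the dilution rate indefinitely. Yet a 20% inoculum tests only log2(1/0.2) = 2.3 doublings. The quickest starter may be too warm to last, and may still be slowing after passage two.

She should therefore run that temperature, its neighbors and a stock-temperature control through at least three identical passages, choose the fastest with steady µ, and dilute well below that rate. Cold settings need about a year. Evidence for such decline is thin, and these passages check her strain.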